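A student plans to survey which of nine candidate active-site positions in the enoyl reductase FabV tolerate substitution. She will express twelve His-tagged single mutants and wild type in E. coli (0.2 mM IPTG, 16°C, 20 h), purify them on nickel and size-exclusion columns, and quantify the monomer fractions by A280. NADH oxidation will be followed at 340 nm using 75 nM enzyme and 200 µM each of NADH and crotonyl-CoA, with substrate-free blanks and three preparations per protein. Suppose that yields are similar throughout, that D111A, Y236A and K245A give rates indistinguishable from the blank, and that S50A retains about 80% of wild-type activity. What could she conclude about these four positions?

She could conclude that D111, Y236 and K245 are each needed for measurable activity under these conditions and do not tolerate replacement by alanine. S50 does tolerate it, so its hydroxyl group is not essential for turnover.

A dead mutant raises the question of whether the protein simply failed to fold. For that to explain rates at the blank, nearly all of the enzyme in the cuvette would have to be damaged. Grossly misfolded protein usually ends up in inclusion bodies, is degraded, or elutes early from a size-exclusion column as aggregate. Her mutants give yields like wild type, and she assays equal concentrations of the isolated monomer, with three preparations of each. Gross misfolding or aggregation is therefore an unlikely explanation, and the losses are best read as local effects in the active site. Removing one tyrosine lowers the extinction coefficient by only a few percent, far too little to affect the comparison.

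The pattern also makes chemical sense. Enoyl reductases of this superfamily typically use a tyrosine to stabilise the enolate formed on hydride transfer, and a lysine to help position the cofactor or substrate. Y236 and K245 fit those roles, while D111 could support NADH binding or the surrounding hydrogen-bond network. The rates establish that these side chains matter, although they do not assign each one to binding or to the chemical step.

She should report the three inactive mutants as below the detection limit set by the scatter of her blanks, and S50A as retaining about 80% of wild-type activity at 200 µM of each substrate. For her survey, that makes three intolerant positions and one tolerant position.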